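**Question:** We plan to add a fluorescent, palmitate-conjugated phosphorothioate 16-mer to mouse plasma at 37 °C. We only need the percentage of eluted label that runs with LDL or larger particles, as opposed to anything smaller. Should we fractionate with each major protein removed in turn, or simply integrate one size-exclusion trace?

**Best answer:** Sorting by one property can merge different things, as when free plasmid and lipid nanoparticles migrate together in capillary electrophoresis and the combined peak overstates free DNA. Your trace may well contain such a merger. This kind of conjugate stays at 60–80 kDa even without albumin, possibly on histidine-rich glycoprotein, so that peak cannot prove albumin binding.

However, the overlap misleads only if you need to tell its members apart. Both proteins are far smaller than LDL, and any division of label between them leaves your percentage unchanged.

Take the single trace. Locate LDL with a standard, integrate from the void volume through that peak, and divide by the total eluted fluorescence.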